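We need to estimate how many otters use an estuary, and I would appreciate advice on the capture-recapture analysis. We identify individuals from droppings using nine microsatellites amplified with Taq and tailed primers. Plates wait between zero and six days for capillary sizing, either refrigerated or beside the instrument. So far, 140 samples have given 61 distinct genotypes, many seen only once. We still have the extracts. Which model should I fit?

Fragment lengths can keep changing after PCR, because Taq can follow its normal A overhang with a second untemplated base. This happens slowly at 4°C, while at room temperature the longer product can take over within days. Primer tails meant to promote adenylation can aggravate it. One otter could thus acquire several genotypes, reducing recaptures and inflating your estimate, so settle the identities before choosing a model.

Reamplify a subset, including genotypes that differ by single bases. Size one portion immediately, freeze another at −20°C right away, and hold others under your usual conditions. Taking the fresh peak as N, calculate the shifted share at each locus from heights as H(N+1)/[H(N) + H(N+1)]. Growth only in the unfrozen portions indicates ongoing polymerase activity. Susceptibility depends on primers and master mix, so your panel may prove unaffected.

If it does shift, retype the delayed samples, even those with clean single peaks, and freeze all future products directly after cycling. Then rebuild the capture histories, with your usual checks for allelic dropout, and compare models.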